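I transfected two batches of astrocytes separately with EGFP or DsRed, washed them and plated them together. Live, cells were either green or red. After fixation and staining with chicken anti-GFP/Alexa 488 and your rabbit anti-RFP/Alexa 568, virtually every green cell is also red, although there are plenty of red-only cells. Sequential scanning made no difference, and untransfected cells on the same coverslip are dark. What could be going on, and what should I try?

My best bet is that the anti-RFP also recognizes EGFP, as a rabbit anti-RFP occasionally can. The other main candidate is the anti-rabbit 568 binding the chicken primary. Either would explain the one-way overlap, while your live imaging argues against coexpression.

Stain EGFP-only coverslips three ways: with everything, without anti-RFP, and without anti-GFP. If red disappears without anti-RFP but persists without anti-GFP, the rabbit primary is responsible, so replace it with one tested against GFP and repeat the controls. If it persists without anti-RFP, switch to an anti-rabbit secondary cross-adsorbed against chicken IgY. Include a coverslip with only anti-GFP and 488 to exclude leakage through the red filter settings.

Your existing coverslips are still usable, because each cell carries only one reporter. Score every green cell as EGFP regardless of red signal, and red-only cells as DsRed. This won't work after cotransfection.

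You could also skip the antibodies, since both proteins usually stay fluorescent after 10 to 15 minutes in 4% PFA, though you may miss dim cells.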